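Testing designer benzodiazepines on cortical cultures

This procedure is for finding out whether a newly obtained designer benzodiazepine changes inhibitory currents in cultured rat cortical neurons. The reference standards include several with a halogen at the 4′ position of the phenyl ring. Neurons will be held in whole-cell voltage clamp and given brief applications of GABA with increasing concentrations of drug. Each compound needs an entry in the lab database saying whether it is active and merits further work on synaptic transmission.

Never enter "inactive" on the strength of one flat curve. In cells expressing human α1β2γ2 GABAA receptors, some 4′-halogenated benzodiazepines do almost nothing alone, yet reduce the current by roughly 25–40% when flumazenil is present. Whether neurons behave this way has yet to be shown, so we check.

1. Find the GABA concentration giving about 10% of the maximal current. The 2 µM used for recombinant receptors may not suit your cultures.

2. Verify that 3000 nM flumazenil blocks potentiation by diazepam. This shows that the antagonist works in your preparation.

3. Run every apparently inactive compound from 0.96 to 3000 nM, both with and without 3000 nM flumazenil, in at least four independent experiments. This step matters most, because repeating the ordinary curve cannot reveal an effect that requires flumazenil.

4. Pre-apply each concentration without GABA, since benzodiazepines take time to act fully. In the flumazenil arm, keep the antagonist present during both pre-application and the GABA pulse.

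5. Normalise each arm to its own matched vehicle runs. Look for currents smaller than those with GABA plus flumazenil, as this comparison isolates what the compound adds.

6. Follow up any drop by recording three responses in the same neuron: GABA, GABA with 3000 nM flumazenil, and both with 3000 nM compound. Correct for rundown using time-matched recordings given flumazenil but no compound, because a fading response can resemble inhibition.

7. Compare the three responses. If the last is clearly below both others, the compound has done more than reverse an effect of flumazenil. If it merely removes a rise that flumazenil caused, repeat with an antagonist that does not move the baseline.

8. Describe the observation, since these steps establish neither site nor mechanism. Enter two flat curves as "no detectable modulation under these conditions". Enter a confirmed drop as "inhibition in the presence of flumazenil", and keep that compound for the synaptic work.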